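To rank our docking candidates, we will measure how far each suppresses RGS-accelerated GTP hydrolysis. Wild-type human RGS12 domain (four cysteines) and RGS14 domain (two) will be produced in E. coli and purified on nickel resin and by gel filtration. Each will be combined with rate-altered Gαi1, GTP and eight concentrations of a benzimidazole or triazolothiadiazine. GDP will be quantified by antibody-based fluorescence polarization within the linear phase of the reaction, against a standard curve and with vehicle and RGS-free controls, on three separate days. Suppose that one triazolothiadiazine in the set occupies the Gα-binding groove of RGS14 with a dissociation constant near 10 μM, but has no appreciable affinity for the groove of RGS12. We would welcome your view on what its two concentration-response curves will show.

A misleading result that passed every control would most plausibly come from chemical modification of the RGS protein. Vehicle and RGS-free wells reveal effects on Gαi1 or GDP detection, but a compound that attacked RGS cysteines would look like a true inhibitor. RGS12, with four cysteines, might then be inhibited despite having no groove affinity.

That would require an electrophile or oxidant able to modify a functionally important cysteine in much of the protein during the assay. The thiadiazolidinone RGS inhibitors do this through a labile sulfur-nitrogen bond. The triazolothiadiazine core has a similar name, but its sulfur is a comparatively stable thioether. Without a reactive substituent or impurity, neither of which is indicated, substantial modification is unlikely.

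Competition is a smaller concern. Gαi1 occupies the same groove, so working near its Michaelis constant would roughly double the IC50. This would shift the curve without changing the selectivity.

The RGS14 curve should therefore show GDP production falling towards the RGS-free rate, with a slope near one and a midpoint of roughly 10 μM to a few tens of micromolar. Reaching the lower plateau may take several hundred micromolar, if solubility permits. The RGS12 curve should stay essentially flat at the vehicle level.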